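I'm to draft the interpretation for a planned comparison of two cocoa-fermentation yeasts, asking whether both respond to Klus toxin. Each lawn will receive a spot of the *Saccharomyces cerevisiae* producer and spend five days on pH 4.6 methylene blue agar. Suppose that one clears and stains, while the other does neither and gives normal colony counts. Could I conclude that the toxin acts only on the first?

My claim about the second yeast would rest on three absences, all downstream of the same event. Evidence like that is weaker than it looks, since one exception defeats the lot. Antibody-based surveys of where a protein binds DNA have this trouble. A second survey tends to miss the same sites as the first, possibly because nearby machinery obstructs both.

For me, the common event is death or growth arrest. Any action that spares the cells would be my missing site, and I'd make the toxin's range seem too narrow.

There is such an action. A strain of *Kodamaea ohmeri* develops a late, white, raised halo enriched in elongated cells, with no clearing, staining or significant viability loss. I can't assume that my yeast does, or that it doesn't. I'll draft "no killing detected; morphology not assessed" and request more work before going further. We should reread the plates every two days, tentatively for two weeks, and include a toxin-cured producer. Then we should count elongated cells beside each spot and in remote lawn, attributing a halo to the toxin only if the cured spot lacks one.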